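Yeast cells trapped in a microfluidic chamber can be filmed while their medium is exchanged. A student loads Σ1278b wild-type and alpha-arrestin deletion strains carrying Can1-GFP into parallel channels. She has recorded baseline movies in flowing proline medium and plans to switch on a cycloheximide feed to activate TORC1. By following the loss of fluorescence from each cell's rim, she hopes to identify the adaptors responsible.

**What should flow through the chamber beforehand?**

She should supply ammonium as the only nitrogen source, because cycloheximide-induced removal then depends on Bul1/2. Arginine, lysine and histidine stay out, as their transport may expose Can1 to Art1.

**Why abandon the quieter proline baseline?**

Cycloheximide still raises TORC1 activity on ammonium, whereas on proline it removes Can1 without Art1 or Bul1/2. Support for this is sparse, so she should film the triple mutant in both media.

**What if proline is unavoidable?**

She should switch to an ammonium feed instead of cycloheximide and use recycling-defective ypt6Δ strains.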